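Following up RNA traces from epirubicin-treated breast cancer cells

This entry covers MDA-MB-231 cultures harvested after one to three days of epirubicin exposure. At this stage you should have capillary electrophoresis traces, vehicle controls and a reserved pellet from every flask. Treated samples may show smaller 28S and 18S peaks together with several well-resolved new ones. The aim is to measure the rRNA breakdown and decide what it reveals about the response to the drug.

1. **Run Mycoplasma PCR on the reserved pellets before interpreting sharp peaks.** They suggest precise cutting, but infection can produce them in place of the usual chemotherapy response, a broad spread between 28S and 18S and below 18S. Neither intact controls nor agreement among flasks from one stock excludes infection. Pending results, record "possible contamination" and offer no mechanism.

2. **Repeat positive experiments in clean cells.** Cured cells qualify only after retesting. Replacement of the peaks by diffuse signal implicates infection. Investigate specific cleavage only when clean cultures keep the peaks. This comparison is necessary because evidence across cell lines is thin, and apoptotic or antiviral responses can also create discrete products.

3. **Prepare several doses and harvest times alongside untreated cells.** Keep smeared samples. Handling is an unlikely explanation when the smear tracks exposure and parallel controls remain whole.

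4. **Score the entire abnormal signal.** Use RNA disruption index = abnormal area / (28S area + 18S area). Count diffuse material, hold the boundaries constant and normalize to the matched control so that runs are comparable. Literature values rely on proprietary software and may differ.

5. **Use doses that keep RNA above about 5 ng/µL.** Weak traces score poorly. Record samples degraded beyond scoring in the results, because leaving them out hides the strongest effects.

6. **Identify fragments by northern blot.** Use probes against both ends of 28S, since bacterial rRNAs migrate near 1.5 and 2.9 kb and can be mistaken for products. A host signal does not remove the need for steps 1 and 2.

7. **Measure death separately.** Look for fewer cells than before dosing, no recovery in drug-free medium and a larger sub-G1 fraction. Killing can occur with a low index. Describe disruption in clean cultures as associated with death, and assign no nuclease or pathway from the trace.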